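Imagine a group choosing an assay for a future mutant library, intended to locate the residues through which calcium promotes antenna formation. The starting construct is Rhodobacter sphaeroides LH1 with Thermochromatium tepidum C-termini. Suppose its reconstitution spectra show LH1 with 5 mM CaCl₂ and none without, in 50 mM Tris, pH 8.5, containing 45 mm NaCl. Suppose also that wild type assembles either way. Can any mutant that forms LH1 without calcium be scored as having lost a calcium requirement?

That scoring would credit mutations with removing a requirement the starting construct never had. The right assay follows from how the signal arises.

1. At fixed path length, LH1 band area tracks the amount assembled. Call the calcium-free area A and the area with calcium B. The calcium gain is B/A.

2. Every measurement has a detection limit, L. An absent band means only that A is below L, so the gain exceeds B/L. If B were twice L, a mere threefold gain would look like absolute dependence.

3. For this chimera, A is small even near 0.02 M ionic strength, where calcium improves formation about threefold. Near 0.06 M, A can slip below L while B remains measurable, in all likelihood an effect of ionic strength itself. Wild type's signal does not tell us where the chimera's lies.

4. Ionic strength is I = ½Σcz², with molarity c and charge z for every ion, including buffer and chelator. Here Tris supplies 0.014 M and 45 mM NaCl supplies 0.045 M. The total of 0.059 M is just where A can disappear.

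5. The assay must therefore omit the NaCl. Phosphate is no alternative, since it precipitates calcium and supplies about 0.12 M at 50 mM and pH 7.5.

6. To measure A and B, mix matched α and β with bacteriochlorophyll a in the unsalted Tris. Take octyl glucoside from 0.9% through 0.75% to 0.64%, watching B820 form. Split the mixture, bring one portion to 5 mM CaCl₂, and chill to 4 °C.

7. CaCl₂ adds ½(0.005 × 4 + 0.010 × 1) = 0.015 M, so include a calcium-free portion with 15 mM NaCl.

8. A mutation might alter salt tolerance as well as calcium response. Separate these with duplicates at zero and 45 mM NaCl, each with and without calcium.

The group should drop the yes-or-no score and compare each mutant's low-salt calcium gain with that of the starting construct.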